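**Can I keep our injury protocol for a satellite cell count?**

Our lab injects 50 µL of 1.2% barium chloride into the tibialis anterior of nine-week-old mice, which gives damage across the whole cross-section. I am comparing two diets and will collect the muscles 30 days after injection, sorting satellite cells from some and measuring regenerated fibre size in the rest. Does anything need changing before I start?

You can keep it. Volume becomes a concern when cells are sorted or their first division is timed within about two days of injury. In that window, 50 µL leaves fewer satellite cells and makes them divide later, so 10 µL is preferable. Your harvest is at 30 days, by which time those differences have faded. Thorough fibre damage is what your comparison needs, because spared fibres would contaminate the size measurements. Give both diet groups the usual 50 µL, then compare cells per muscle and fibre size as planned.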